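In the mouse dendritic cell line MutuDC, 0.5 µM bafilomycin A1 reduces phagosome acidification, but the signal from pHrodo, a dye that brightens in acid, still rises slightly. Bead-delivered saporin still escapes into the cytosol, whereas the weak base ammonium chloride abolishes escape, measured as translation arrest. Testing bafilomycin alone could therefore lead you to call escape pH-independent prematurely. A remaining mild pH drop may trigger escape, but this is not established. Ammonium chloride could instead act through swelling, altered trafficking or reduced cargo release from beads.

1. Test ammonium chloride alongside vehicle and 0.5 µM bafilomycin before claiming pH independence.

2. Track acidification under each treatment. One workable probe is 3 µm beads labelled with 0.2 mM pHrodo and coated with 1 mg/mL ovalbumin. To obtain pH values, try calibrating with ionophores in known buffers.

3. As a starting point, use the lowest ammonium chloride concentration that flattens the pHrodo signal. Confirm that release from beads and your escape reporter still work at that dose.

4. Gauge your assay's sensitivity. One workable way is to titrate saporin on the beads from 1 to 0 mg/mL, keeping total protein at 1 mg/mL with BSA, and compare cells containing one bead. Halving the cargo can lower responding cells by only a few percentage points, so partial inhibition is easy to miss.

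Results differ between labs, so check your own cells. Follow pHrodo in single-bead cells with vehicle and bafilomycin, matching your escape assay's dose and timing. Include standards clamped with ionophores at neutral pH and about pH 6.5. If these are indistinguishable, improve the measurement first. If bafilomycin-treated cells become brighter than the neutral standard beyond replicate scatter, acidification persists, whether or not it drives escape, so include ammonium chloride. If they match it throughout, bafilomycin suffices within that resolution.

The disagreement between the drugs is not established for other cells, cargoes or doses. Primary mouse type 1 conventional dendritic cells, which MutuDCs model, have phagosomes that read as neutral without drugs yet reportedly allow escape, arguing against a general need for acidification. Bafilomycin alone is enough when it verifiably keeps phagosomes neutral throughout, or when it leaves just a mild drop and you only ask whether strong acidification is needed. If it already blocks your process, there is no null result to misread.

If escape persists at verified neutral pH, conclude that acidification is dispensable within your assay's sensitivity. If it persists with mild residual acidification, claim only that strong acidification is unnecessary and leave the mild drop's role open, even if ammonium chloride blocks escape.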